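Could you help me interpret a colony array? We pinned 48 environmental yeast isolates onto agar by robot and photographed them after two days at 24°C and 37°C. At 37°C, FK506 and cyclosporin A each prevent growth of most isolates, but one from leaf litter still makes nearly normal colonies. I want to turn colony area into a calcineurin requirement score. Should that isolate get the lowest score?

A treated colony's area reflects both its need for calcineurin and how much enzyme stays active. Each drug must enter, escape efflux and find its partner, FKBP12 or cyclophilin A. Both can fall short in one isolate while stopping its neighbors, so expect deletion to do more damage than your score predicts.

Make two independent catalytic subunit deletions in this isolate and in sensitive comparators, ideally complemented at the native locus. Pin them beside their parents on vehicle and each drug at both temperatures. Score dependence from untreated mutant versus untreated parent, allowing for defects at 24°C. Untreated mutants smaller than treated parents suggest incomplete inhibition, while further shrinkage of mutants on drug suggests other targets.

Then follow triplicate shaken cultures at both temperatures for up to 96 hours. A mutant that still forms colonies may fare as badly as the rest in broth.

Evidence for this gap is narrow and supplies no correction factor. Meanwhile, label the score a probable lower bound, provided off-target toxicity does not dominate.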